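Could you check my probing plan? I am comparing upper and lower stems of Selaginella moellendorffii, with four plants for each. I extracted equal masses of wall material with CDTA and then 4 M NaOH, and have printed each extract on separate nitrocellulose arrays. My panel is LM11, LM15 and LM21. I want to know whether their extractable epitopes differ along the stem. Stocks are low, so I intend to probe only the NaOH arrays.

Go ahead with the NaOH arrays alone. Assigning antibodies to their customary extracts causes trouble in spikemoss when the targets are pectins, because these emerge mainly in alkali and are largely missed in CDTA. Your panel contains no pectin antibody. LM11 detects xylan, LM15 detects xyloglucan and LM21 detects mannan, and in spikemoss these hemicellulose signals fall almost entirely in NaOH. Probing CDTA would use up antibody for very little information.

1. Probe upper and lower stem samples together, using the same antibody dilution and development time.
2. Include an array without primary antibody, and subtract background.
3. Choose unsaturated spots that represent equal starting wall mass.
4. Average the technical replicates within each plant, then compare stem positions separately for each antibody.

Report the results as semi-quantitative differences in NaOH-extractable epitopes. Antibodies differ in how strongly they bind, so a darker LM21 spot than LM11 spot does not show that the wall holds more mannan than xylan.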